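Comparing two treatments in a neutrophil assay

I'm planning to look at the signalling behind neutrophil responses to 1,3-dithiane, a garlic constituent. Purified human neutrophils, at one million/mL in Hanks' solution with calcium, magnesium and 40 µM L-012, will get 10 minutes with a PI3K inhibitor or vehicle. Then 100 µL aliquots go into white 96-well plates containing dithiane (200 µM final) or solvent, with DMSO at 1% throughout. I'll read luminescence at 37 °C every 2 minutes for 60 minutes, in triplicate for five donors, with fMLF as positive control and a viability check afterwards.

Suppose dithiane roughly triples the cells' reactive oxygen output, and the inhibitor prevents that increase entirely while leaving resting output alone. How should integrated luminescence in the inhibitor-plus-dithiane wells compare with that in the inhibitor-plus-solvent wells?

Let's start with what makes the light. L-012 emits when it is oxidized, and around neutrophils that depends mainly on NADPH oxidase products, helped by myeloperoxidase. If we call resting output one unit, our supposition gives three units with dithiane and one in both inhibitor groups. For the plate to say otherwise, dithiane must make or remove light independently of the cells' oxidant production.

Could it make light if the cells did not respond at all? It would have to oxidize the probe or generate oxidants in the buffer. But 1,3-dithiane is a saturated thioacetal, stable near neutral pH, with no free thiol, disulfide or quinone to support redox cycling. To double the reading, its chemistry would have to match roughly 100,000 resting neutrophils, which is unlikely in an hour in Hanks' solution. Without a cellular response, we should see essentially the resting trace.

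Could it hide light? Its sulfurs can consume hypochlorous acid, so some dimming is plausible. To halve the signal, though, it would have to intercept half of the light-producing chemistry. Thioethers react poorly with superoxide and slowly with hydrogen peroxide, and L-012 can be oxidized by peroxidase without free hypochlorous acid. Both sets of wells also already contain about 140 mM DMSO, a slower but far more abundant scavenger of that oxidant. We would therefore expect any extra loss to be modest. Any direct effect of the inhibitor on the probe is shared by both sets and cancels.

So we expect integrated luminescence in the inhibitor-plus-dithiane wells to be about equal to that in the inhibitor-plus-solvent wells, a ratio near one within each donor. Both should sit near the resting vehicle control, while dithiane without inhibitor gives roughly three times as much.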